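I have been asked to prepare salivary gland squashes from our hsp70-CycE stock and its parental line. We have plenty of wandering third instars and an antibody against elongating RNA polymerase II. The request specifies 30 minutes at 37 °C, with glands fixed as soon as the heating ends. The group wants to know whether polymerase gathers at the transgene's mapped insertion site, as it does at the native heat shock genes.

Does this stock call for a gentler pulse? It does when the aim is to start S phase in all nuclei together. After 37 °C, entry is late and ragged, probably because general transcription shuts down and restarts at different times in different cells. For that job I would give larvae near pupation 30 minutes at 35 °C and wait 70–90 minutes.

These glands, however, are fixed straight after heating. There is no recovery period in which cells could drift apart, and I am not measuring replication. Heat shock promoters are strongly active at 37 °C, and the loss of polymerase from other genes should make the insertion easier to see. I will follow the request.

1. I will check the bath with a thermometer and put larvae of each line into moist, ventilated tubes, leaving matched groups at room temperature.
2. I will hold the tubes at 37 °C for 30 minutes with the larvae below the waterline, staggering small batches so that none waits for dissection.
3. I will dissect immediately, fix briefly in formaldehyde, and transfer the glands to our acetic acid and formaldehyde squashing solution.
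4. I will squash them, freeze the slides in liquid nitrogen, remove the coverslips and wash in PBS.
5. I will block, apply the primary antibody, wash, and add the fluorescent secondary. After a final wash, I will counterstain the DNA and mount.
6. I will image everything at the same settings, first confirming bright puffs at the native hsp70 loci, 87A and 87C.
7. I will score the insertion band in several larvae from each group.

A signal that appears with heat in the transgenic line, and is missing from that band in the heated parental line, would support recruitment to the transgene.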